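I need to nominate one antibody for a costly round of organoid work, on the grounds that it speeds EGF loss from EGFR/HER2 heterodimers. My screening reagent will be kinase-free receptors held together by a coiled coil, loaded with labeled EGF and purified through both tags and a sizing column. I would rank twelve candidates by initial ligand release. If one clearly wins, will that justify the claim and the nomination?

It won't yet, because my winner could be acting on EGFR homodimers. Material made this way can show about as many homodimers as heterodimers on cryo-EM grids, and both carry labeled EGF. I could spend the organoid budget on an antibody chosen against the wrong complex.

The grid proportion needn't be the one in my wells, so the screening batch needs its own measurement. I'll get R, moles of EGFR per mole of HER2, by quantitative mass spectrometry. As long as those two dimers are all it contains, f = 2/(R + 1) gives the heterodimer share.

Each antibody must also be run against EGFR homodimer in the same conditions, since each may affect it differently. With independent contributions and initial rates per dimer, the number I want is [k_batch − (1 − f) × k_homodimer]/f. The antibody-free baseline gets the same treatment.

If the batch is badly mixed, my first attempt at a cleaner one will be swapping EGFR's dimerization arm for a glycine–serine linker and remeasuring composition. I'll nominate the candidate with the largest corrected increase over baseline.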